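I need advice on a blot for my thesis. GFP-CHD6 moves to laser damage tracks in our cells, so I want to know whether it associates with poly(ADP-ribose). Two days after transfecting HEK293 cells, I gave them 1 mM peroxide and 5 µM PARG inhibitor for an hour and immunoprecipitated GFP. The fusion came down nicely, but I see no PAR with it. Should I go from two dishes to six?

More dishes are unlikely to help, because abundant CHD6 sharply lowers peroxide-induced PAR, probably by altering antioxidant defenses. Blocking degradation cannot compensate when so little is synthesized.

Repeat your treatment on GFP-CHD6 and GFP-only cells, include samples without peroxide, and examine total PAR. If the fusion flattens the response, proceed as follows.

1. Express GFP-CHD6, GFP and the known binder GFP-CHD4 separately, omitting peroxide.
2. Lyse in cold 50 mM Tris pH 7.5, 150 mM NaCl, 0.2 mM EDTA, 1% NP-40 and 1 mM DTT, plus protease, PARP and PARG inhibitors. Sonicate briefly and clarify.
3. Load streptavidin-agarose with 50 µL of 10 µM biotin-PAR or biotin for 30 minutes at 4°C. Quench with 80 µM biotin for 15 minutes and wash twice.
4. Tumble 5 µL of beads with 2 mg of extract for two hours at 4°C.
5. Wash up to five times, elute in hot sample buffer, and blot for GFP beside the inputs.

Association is supported if both fusions appear only on PAR beads and GFP stays unbound. If CHD4 fails, troubleshoot before calling CHD6 negative. Claiming direct binding would require purified protein.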